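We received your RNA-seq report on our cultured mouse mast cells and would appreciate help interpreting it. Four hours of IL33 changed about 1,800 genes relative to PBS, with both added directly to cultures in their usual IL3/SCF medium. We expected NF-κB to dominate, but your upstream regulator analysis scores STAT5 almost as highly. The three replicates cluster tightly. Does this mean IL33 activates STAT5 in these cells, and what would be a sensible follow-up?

Not necessarily. The analysis infers STAT5 activity from target genes, many of which also respond to NF-κB and MAP kinases. My best bet is that IL33 is cooperating with the STAT5 signal already supplied by IL3/SCF, an interaction your PBS control cannot subtract. Four hours also allows induced cytokines, such as GM-CSF, to activate STAT5 secondarily.

First, check which genes drive the score. Increases in Cish, Socs2 and Pim1 would support STAT5 involvement, whereas mostly inflammatory cytokines would suggest overlapping gene sets.

Then wash the cells, rest them without IL3/SCF for about four hours, and compare PBS, IL33, IL3/SCF and the combination. Measure phospho-STAT5 (Tyr694) by flow or western blot at 15 minutes, one hour and four hours. IL3/SCF provides your positive control, and phospho-p38 confirms that IL33 worked. Include a submaximal IL3 dose, since saturation could hide enhancement, and collect four-hour RNA for qPCR of the driver genes.

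Early phosphorylation with IL33 alone would support fairly direct activation. A delayed rise suggests a secreted factor, which you could test with neutralizing antibodies, starting with GM-CSF. If the genes respond only with IL3/SCF present, cooperation is likeliest. If they respond to IL33 alone without phospho-STAT5, favor gene overlap. Before claiming that the response requires STAT5, confirm it by knocking down Stat5a and Stat5b.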